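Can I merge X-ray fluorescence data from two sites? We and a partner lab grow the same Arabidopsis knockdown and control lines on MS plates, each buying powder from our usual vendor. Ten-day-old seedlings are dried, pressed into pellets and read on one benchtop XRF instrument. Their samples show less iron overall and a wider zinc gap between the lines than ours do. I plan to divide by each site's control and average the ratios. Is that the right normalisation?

A seedling's metal content reflects its genotype and its medium together, and genotypes need not respond to a medium by the same factor. Dividing by a control only removes factors common to both lines, whichever instrument reads the tissue.

The ingredient to investigate is citrate. True MS contains none, yet a commercial blend may supply 50 µM. It can leave seedlings with less iron and widen zinc differences between lines. Your average could therefore blend two distinct responses. XRF on the powders won't settle this, because it identifies elements and cannot recognise citrate.

Start by getting complete ingredient lists from both vendors, stabilisers included, and checking your supplements.

Next, have one site mix a reference medium from scratch. In final milligrams per litre, it needs:

- The bulk nutrients are 1900 KNO₃, 1650 NH₄NO₃, 440 CaCl₂·2H₂O (predissolved by itself), 370 MgSO₄·7H₂O and 170 KH₂PO₄.
- The trace nutrients, from 1000× concentrates, are 16.9 MnSO₄·H₂O, 8.6 ZnSO₄·7H₂O, 6.2 H₃BO₃, 0.83 KI, 0.25 Na₂MoO₄·2H₂O, 0.025 CoCl₂·6H₂O and 0.025 CuSO₄·5H₂O.
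- The iron source, from a foil-wrapped 100× concentrate, is 27.8 FeSO₄·7H₂O plus 37.3 Na₂EDTA·2H₂O.

Leave a third plain, and bring the other thirds to 50 and 100 µM citrate. Make up both vendors' media as well. Match all five at pH 5.7 using KOH, then autoclave with agar.

Grow both lines on everything, taking three or more replicates of about 200 seedlings on day 10, or larger pools if your pellets require them. Keep ages identical, as a few days can change the gap, and add a later sampling if practical.

Finally, compute knockdown/control for each metal on each medium and test the line-by-citrate interaction. If adding the partner product's citrate concentration recreates their pattern, present the sites separately as a conditional phenotype, listing sources and citrate levels. Otherwise, look at other differences between the labs. The effect has had little independent testing and may not apply to your knockdown.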